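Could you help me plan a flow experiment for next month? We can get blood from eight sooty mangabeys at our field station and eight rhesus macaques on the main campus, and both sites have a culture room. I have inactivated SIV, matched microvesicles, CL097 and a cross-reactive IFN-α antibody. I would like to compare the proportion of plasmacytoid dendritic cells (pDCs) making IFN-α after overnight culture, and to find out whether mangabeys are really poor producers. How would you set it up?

Add brefeldin A 2 hours after the stimulus in both species, and build your day around that. IFN-α induction is strong by then, but it tails off earlier in mangabeys. Anything secreted beforehand is invisible to your antibody, so postponing the block to 8 hours could make good producers look nearly silent.

1. Isolate and stimulate mononuclear cells at the site where the blood is drawn, immediately and with matched handling times. A few hours in transit may cost you much of the mangabey response.
2. Suspend them at 4 million cells/mL and give them 30 minutes with 1 ng/mL IL-3.
3. Set up virus at 3 µg/mL, CL097 at 10 µM, microvesicles and unstimulated wells.
4. Two hours later, bring each staining well to 10 µg/mL brefeldin A.
5. Collect at 18 hours. Score IFN-α among live cells that are negative for lineage markers and CD11c and positive for HLA-DR and CD123.

Background should stay under 2%, and CL097 should turn about half the pDCs positive in either species. With virus, anticipate about two thirds in macaques and two fifths in mangabeys, with wide individual scatter and lower values for some strains.

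Before describing anyone as a poor producer, sample parallel wells without brefeldin A for IFN-α mRNA at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression in stimulated cells divided by that in unstimulated cells. If early message is plentiful but staining is faint, examine the block time first. Present magnitude and duration separately, since an overnight percentage blends them.

The direct evidence on block timing and processing delay is slim, and the kinetics rest on bulk cells from few animals. Check locally by splitting one draw among 2-, 4- and 8-hour blocks and a deliberately delayed aliquot. Keep a time that catches the shortest response. Blocking before 2 hours is unvalidated, and a slower stimulus might need longer.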